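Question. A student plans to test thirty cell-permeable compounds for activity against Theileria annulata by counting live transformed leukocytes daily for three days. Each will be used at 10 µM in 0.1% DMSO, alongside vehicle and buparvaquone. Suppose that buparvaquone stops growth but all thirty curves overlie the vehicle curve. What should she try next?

Model answer. Failure to enter the cells is the obvious explanation, but these compounds are permeable. More important is that the outcome recorded lies downstream of the effect sought. An effect can be substantial without triggering a given consequence, and watching only that consequence undercounts it. Corals stressed by a solvent, for example, can eject their digestive threads, by an unknown mechanism, while passing tests of survival and bleaching.

Here a compound registers only if harming the parasite also slows the leukocyte. The student could thus reject all thirty when some work.

Theileria load can fall about as much as it does under buparvaquone while the host's growth curve stays normal for days. She should report no effect on host growth, leave antiparasitic activity open, and examine the parasite. After 48 hours of treatment, with vehicle and 50 ng/mL buparvaquone controls, she should stain with DAPI and for H3K18me1 and score at least 50 cells per condition in three experiments. She must count parasite nuclei per cell, since the percentage of cells infected would miss parasites that have merely shrunk.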